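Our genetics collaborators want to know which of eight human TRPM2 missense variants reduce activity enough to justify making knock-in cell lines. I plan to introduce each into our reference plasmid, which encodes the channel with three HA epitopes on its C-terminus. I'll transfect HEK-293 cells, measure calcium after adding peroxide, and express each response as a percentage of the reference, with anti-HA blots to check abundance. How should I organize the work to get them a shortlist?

Every percentage will have the reference response as its denominator, so that channel has to work. Mine would barely respond. A C-terminal triple HA almost eliminates human TRPM2's peroxide response in HEK-293 cells, so harmless and damaging variants could all look dead. Normalizing to the blot won't help, because the impaired protein runs at its proper size and reaches the surface. Patching is a poor escape too, as this construct's ADP-ribose currents are small.

The parent plasmid therefore needs fixing before any variants are made. I'll insert a stop immediately behind the first HA, which largely restores activity.

I can't assume that makes it fully wild type. I'll transfect it alongside untagged TRPM2 and a mock control, compare Fura-2 signals with 10 mM H2O2, and compare current densities using one pipette solution, so that ADP-ribose and calcium match. If the band is weak, I'll try more lysate or better blotting conditions first.

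Once the single-HA parent passes, I'll build all eight variants in it and rank them against that reference.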